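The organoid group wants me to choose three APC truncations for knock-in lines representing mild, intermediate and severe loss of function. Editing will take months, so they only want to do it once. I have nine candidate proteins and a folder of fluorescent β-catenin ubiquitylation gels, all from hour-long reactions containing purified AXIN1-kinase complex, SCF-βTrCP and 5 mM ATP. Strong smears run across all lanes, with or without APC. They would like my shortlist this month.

My shortlist depends on telling partial activity from none, and these gels cannot do that. Unrestrained kinases on AXIN1 already push much of the substrate through, so I could easily nominate a half-functional allele as severe.

I will remeasure with GSK3 partly inhibited, which costs the APC-free reaction more than the APC-assisted one. About 5 µM CHIR-99021, added before ATP, with a 30-minute stop should give a window of around sixfold. Since that setting is thinly supported, I will check 0 to 20 µM using wild type and no APC, seeking the best ratio while baseline stays quantifiable and substrate remains.

Then all nine candidates and both references get the same dose, on three independent occasions. Taking f as the poly-ubiquitylated fraction of β-catenin, I will score each as [f(candidate) − f(no APC)]/[f(wild type) − f(no APC)].

I will choose from high, middle and near-zero tiers, if all three exist. The mild candidate needs a quick cellular test before editing, because purified reactions miss defects such as losing the β-catenin-inhibitory domain.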